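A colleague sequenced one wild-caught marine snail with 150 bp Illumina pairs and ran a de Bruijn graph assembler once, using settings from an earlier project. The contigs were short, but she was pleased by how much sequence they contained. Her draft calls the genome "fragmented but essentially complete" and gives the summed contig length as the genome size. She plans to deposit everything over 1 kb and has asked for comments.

The summed length cannot yet support either claim. A wild snail may well be 1% heterozygous or more, and its alleles can then assemble separately. A shattered assembly can be about half again too long while lacking real sequence. Dropping contigs under 1 kb conceals the surplus and restores nothing.

She should first estimate haploid size and heterozygosity from the raw k-mer spectrum. She should then map the reads to her contigs, remove duplicates, call variants, and divide SNP count by sequence length. Expected depth is total mapped bases divided by the estimated haploid size.

If the assembly is too long and both heterozygosity and depth fall short, it is expanded: reads are mapping to their own allele, so the variants vanish. Regions with unusually high values of both suggest collapsed copies.

I would also ask for reassembly at several settings, including neighboring values, since one small change can cause or cure shattering. Evidence on which settings fail is narrow, so she must test her own. She should deposit a contiguous version that agrees with the k-mer estimates.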